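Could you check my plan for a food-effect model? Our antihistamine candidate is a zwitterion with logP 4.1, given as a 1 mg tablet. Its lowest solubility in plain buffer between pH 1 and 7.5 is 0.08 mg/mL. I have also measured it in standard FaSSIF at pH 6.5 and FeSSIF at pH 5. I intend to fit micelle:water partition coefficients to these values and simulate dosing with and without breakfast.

Go ahead with your standard media. They can mislead when a lipophilic zwitterion depends on micelles to dissolve, because they omit oleic acid, which can roughly halve fasted solubility. That situation calls for separate fits with and without oleic acid and cholesterol.

Your 1 mg dose in 250 mL, however, gives 0.004 mg/mL, twentyfold below the lowest buffer solubility. Fasted absorption is not solubility-limited, even without micelles. Fit the neutral and ionized coefficients to your existing pair, check the residuals, and simulate both meal states.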